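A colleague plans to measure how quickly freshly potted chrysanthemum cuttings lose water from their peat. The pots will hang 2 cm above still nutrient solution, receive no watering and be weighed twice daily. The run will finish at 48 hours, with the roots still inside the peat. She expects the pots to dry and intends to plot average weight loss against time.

Her expectation is sound. Suspended peat can be very wet once roots have reached the solution and bundled across the gap, and pots then need to be measured separately according to their root connection. Crossing takes several days, however, and this run ends before any root emerges. The still solution will not splash, and nobody is watering, so liquid has no route to the peat. Sorting by roots would put every pot in the same group. She should go ahead with the weighings and plot the drying curve as planned.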